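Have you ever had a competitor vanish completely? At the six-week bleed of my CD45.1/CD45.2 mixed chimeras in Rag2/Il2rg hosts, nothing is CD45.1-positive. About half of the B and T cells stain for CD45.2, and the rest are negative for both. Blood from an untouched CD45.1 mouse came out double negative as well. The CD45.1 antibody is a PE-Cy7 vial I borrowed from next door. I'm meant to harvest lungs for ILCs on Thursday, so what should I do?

Your competitor is almost certainly still there, and the CD45.1 stain has failed. The untouched CD45.1 mouse was negative too, and since your hosts cannot make B or T cells, the double-negative half should be the competitor. That suggests roughly the 50:50 chimerism you would want from an equal mix.

Keep Thursday, and before then stain CD45.1 blood, B6 blood and one chimera with both the borrowed vial and a proven CD45.1 antibody (clone A20, starting around 1:100). Put the borrowed antibody on compensation beads too, and look at all channels.

- If the signal appears in PE, the tandem has degraded, which is my first suspicion with a borrowed PE-Cy7. Replace it and distrust any PE marker in that bleed. Your existing files may already show this.
- If the beads are blank, suspect a dead vial or the wrong detector settings. Another working PE-Cy7 antibody will separate those, provided the beads capture mouse antibodies.
- If the beads are bright but the cells are negative, check the label, dilution and whether it went into the mix.

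For the lungs, use a tested CD45.1 in a non-tandem colour such as APC, PE or BV421, alongside CD45.2. Try it on digested lung if you can spare a mouse, and stain before fixation. Take spleens too, so you can compare ILC chimerism with B cells in each animal.

Assuming your hosts are CD45.2, any residual ILC-like cells in their lungs will fall in the same gate as your CD45.2 donor, which can hide a defect if donor ILCs are few. Not every lab sees them, so check an untransplanted host if you have one. For ILC2s, require ST2 and CD25, which those host cells lack.

If you have no working antibody by Thursday, delay a few days, since the chimeras will keep and lung reconstitution only benefits. If the date cannot move, use pan-CD45 with CD45.2 and count CD45+ CD45.2-negative cells as competitor, after checking that combination on mixed control blood. Don't rely on double negatives alone in lung, where stromal cells would join them.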